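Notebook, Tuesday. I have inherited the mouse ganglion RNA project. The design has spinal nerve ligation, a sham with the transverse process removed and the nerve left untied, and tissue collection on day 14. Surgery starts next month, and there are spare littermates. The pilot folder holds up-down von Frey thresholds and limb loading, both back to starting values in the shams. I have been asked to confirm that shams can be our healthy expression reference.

Neither measure tells me how strongly a mouse reacts once a force hurts. Rats can pass both two weeks after this sham and still be hyperalgesic on the operated side. That evidence is thin, labs disagree, and mice may differ, so I need to look for myself.

Above all, I must keep testing past threshold, with unoperated littermates alongside. I will test both hind paws before surgery and on day 14, applying each filament five times over a range suited to mice and noting passive lifting. My scores will be 0 for nothing, 1 for slight contraction, 2 for withdrawal, 3 for moving away and 4 for licking or biting.

For each paw, I will integrate max(mean score − 1.2, 0) over force, from the force that scored 1.2 preoperatively to the strongest filament. Day-14 area minus preoperative area, floored at zero, gives hyperalgesia. Flooring inflates means, so I will inspect signed changes too.

I will write "recovered" only if the sham-naive confidence interval excludes a meaningful excess, judged from naive retest variability. We bank naive ganglia regardless.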